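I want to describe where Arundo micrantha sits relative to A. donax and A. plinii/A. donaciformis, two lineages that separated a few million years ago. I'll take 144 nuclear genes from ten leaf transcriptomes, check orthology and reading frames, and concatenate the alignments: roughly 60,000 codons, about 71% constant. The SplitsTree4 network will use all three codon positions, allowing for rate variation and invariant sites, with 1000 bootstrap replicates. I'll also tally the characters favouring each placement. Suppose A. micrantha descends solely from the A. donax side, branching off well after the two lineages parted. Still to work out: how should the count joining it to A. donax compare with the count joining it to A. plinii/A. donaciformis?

The useful way to approach this is to ask where each kind of character could arise. Under your scenario, A. micrantha and A. donax share a stretch of ancestry after the split from A. plinii/A. donaciformis, and mutations on that stretch unite them. No corresponding branch joins A. micrantha to the other side. At a rough rate of 0.002 substitutions per coding site per million years, your 180,000 sites would gain a few hundred supporting changes for each million years shared.

Parallel changes and reversals could supply contrary characters, particularly at third positions. However, these lineages probably differ at only around 1–2% of sites, and the 29% of variable characters presumably owes much to more distant taxa. Even allowing for fast sites and changes along the outgroup branch, I would expect roughly tens of coincidences, spread similarly over the two wrong pairings.

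Ancestral polymorphism could add more, as could inconsistent recovery of duplicate gene copies in polyploids. To erase the difference through lineage sorting, though, the shared branch would have to be very short, contrary to your premise, and sorting also feeds both wrong pairings about equally. Copy errors would have to favour the same wrong placement across many genes despite your orthology checks. Tallying by gene will show whether a few loci dominate.

The count joining A. micrantha to A. donax should therefore be much larger, probably severalfold or more, with the count joining it to A. plinii/A. donaciformis small but above zero. Count shared derived states, using an outgroup. The smaller count should resemble the one joining A. donax to A. plinii/A. donaciformis while excluding A. micrantha. The network should show a long, strongly supported split grouping A. micrantha with A. donax, with at most a narrow box for the conflict.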